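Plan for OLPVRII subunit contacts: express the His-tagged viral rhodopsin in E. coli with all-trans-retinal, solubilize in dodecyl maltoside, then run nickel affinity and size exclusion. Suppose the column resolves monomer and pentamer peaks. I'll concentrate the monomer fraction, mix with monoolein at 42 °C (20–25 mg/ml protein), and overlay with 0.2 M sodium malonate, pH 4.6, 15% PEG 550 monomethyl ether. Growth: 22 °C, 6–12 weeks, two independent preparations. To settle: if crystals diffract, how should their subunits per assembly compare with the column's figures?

Size exclusion reports the assemblies that survive in dilute detergent, where dodecyl maltoside can loosen subunit contacts. In monoolein, the detergent disperses into the lipid and the protein enters a continuous bilayer. At 20–25 mg/ml, with weeks to diffuse, subunits have ample opportunity to reassociate, so collecting the monomer peak does not commit them to staying monomeric.

Could crystallization impose an assembly the protein otherwise never forms? That would be a serious possibility for an oligomer seen only in crystals. Here, pentamers already appear on the column, before any lattice exists. Fivefold rotation also cannot be a crystal lattice symmetry, so packing alone is an unlikely source of a closed ring with five equivalent interfaces.

The crystals should therefore most likely show five subunits per assembly in both preparations, matching the column's larger species despite growing from the monomer fraction. Expect a ring with the same contacts repeated between neighbours. Count subunits around that ring, since the asymmetric unit may hold more than one pentamer.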